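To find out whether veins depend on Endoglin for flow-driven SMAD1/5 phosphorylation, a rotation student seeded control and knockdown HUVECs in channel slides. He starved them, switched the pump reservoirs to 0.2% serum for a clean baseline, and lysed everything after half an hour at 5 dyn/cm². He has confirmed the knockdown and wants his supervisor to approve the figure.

The reservoirs held only 0.2% serum, so these cells saw far less BMP9/10 than a vein does. That shortage can make Endoglin seem indispensable. Before approval, he should repeat the comparison without starvation, keeping flowed and static slides in 20% serum and lysing at both 30 minutes and 24 hours. He should anticipate no clear knockdown effect early and increased pSMAD1/5 late, which his single harvest would miss. Only a loss persisting in rich medium supports dependence. The expected pattern comes from culture, so actual veins still need checking.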